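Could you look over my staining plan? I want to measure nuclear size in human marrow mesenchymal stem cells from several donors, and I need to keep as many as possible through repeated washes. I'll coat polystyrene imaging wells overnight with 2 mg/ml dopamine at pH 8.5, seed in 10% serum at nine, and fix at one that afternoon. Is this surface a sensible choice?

Most people would reach for the overnight coating, seed, wash and fix, and that is the right approach here.

Heavy polydopamine alone causes trouble when these cells need to multiply. They hold on more tightly but divide more slowly, so a viability signal that begins above uncoated plastic drops beneath it at 24–72 hours. Not every lab sees the same thing, so anyone growing them should check signal and cell number early and late against uncoated wells, and would normally use a light coat or add collagen.

Your cells will be fixed four hours after seeding. The later shortfall has no time to develop, and the stronger grip is exactly what you need for the washes. Thinning the coating might sacrifice it.

Rinse the coated wells thoroughly, seed sparsely enough to keep nuclei separate, and give every donor's cells the same four hours. Wash gently, fix, stain, and image with identical settings, including a cell-free well for background. Keep the heavy coating and go ahead with your schedule.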